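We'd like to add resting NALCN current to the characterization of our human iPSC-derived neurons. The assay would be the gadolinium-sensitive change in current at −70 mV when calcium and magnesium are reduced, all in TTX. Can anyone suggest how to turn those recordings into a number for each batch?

First measure that Gd³⁺-sensitive change from −100 to −50 mV. In cultured mouse neocortical neurons it reverses near −60 mV, making a small resting response inconclusive. Your cells may or may not do likewise.

If it is linear and points to zero near 0 mV, keep your assay. Otherwise, multiply the −100 mV value by 0.7. This presumes pure, ohmic NALCN and could overshoot or undershoot. Accept it only if conductance plateaus and current doesn't decay at the most negative steps. Watch seals, confirm with a knockout, and list the estimate beside the net resting current.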